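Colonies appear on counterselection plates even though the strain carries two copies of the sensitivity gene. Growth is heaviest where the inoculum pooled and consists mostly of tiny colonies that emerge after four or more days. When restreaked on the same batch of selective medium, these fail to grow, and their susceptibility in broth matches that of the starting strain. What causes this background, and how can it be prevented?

This is almost certainly phenotypic escape caused by crowding. The cells are still sensitive, as the restreak and broth results show, but survive where the local density is high. A dense patch can bind, consume or degrade the selective agent, and dying cells release nutrients and metabolites that may compete with it. Over four or more days, the agent may also decay enough for survivors to start growing. A second copy of the sensitivity gene guards against mutational escape, so it does little about this. The failed restreak also argues against a bad batch of plates.

The main fix is to plate fewer cells, more evenly. Wash a growing culture in saline or the selective base medium to remove carryover, then spread about 100 µL with beads until it is fully absorbed. Dry the plates beforehand, lids ajar for 20 to 30 minutes in a hood, and pour them level so that nothing pools. Start with tenfold and hundredfold fewer cells than you use now. If you're after rare events, keep the total number by using more or larger plates.

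To find the limit, plate a tenfold dilution series of the starting strain, alongside a known resistant control if you have one. Use the highest density that stays clean, and score when the control has formed good colonies, typically at two to three days. Mark colonies as they appear, and disregard later pinpoints unless you expect your desired clones to grow slowly.

If background persists on evenly spread, dilute plates, use fresh ones with about twice the agent, checking that the resistant control still plates efficiently. For a toxic metabolite analog, use defined medium with as little of the competing metabolite as the cells need. When heavy plating is unavoidable, replica plate onto fresh selective medium after a day or two. In any case, restreak candidates once under selection before genotyping, since that already removes these false positives.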